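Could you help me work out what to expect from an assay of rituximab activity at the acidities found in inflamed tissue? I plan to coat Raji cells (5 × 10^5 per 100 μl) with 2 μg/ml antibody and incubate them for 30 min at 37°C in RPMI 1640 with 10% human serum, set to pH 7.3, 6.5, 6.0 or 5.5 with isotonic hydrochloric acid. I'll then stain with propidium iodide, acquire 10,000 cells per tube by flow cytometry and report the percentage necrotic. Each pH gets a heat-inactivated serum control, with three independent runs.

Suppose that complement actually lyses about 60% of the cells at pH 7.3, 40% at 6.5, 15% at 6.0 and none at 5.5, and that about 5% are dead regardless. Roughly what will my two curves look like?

Let's start with the arithmetic. If 5% die regardless and complement lyses its share of the remaining 95%, we get 5 plus 0.95 times the lysis percentage. Then we need to ask whether the stain will report that faithfully.

Propidium iodide exclusion was established on nucleated mammalian cells in near-neutral buffer. It relies on live membranes excluding the dye, dead cells retaining DNA, and the bound dye fluorescing. Raji cells are just that sort of material, so acidity is our main departure. Could it change the readout? Propidium has permanent positive charges, so pH 5.5 does not make it membrane-permeant, and DNA binding and fluorescence hold up well over this range. Dead cells are usually tens of times brighter than live ones, so we would need a very large signal loss to misclassify them. Half an hour of this acidity is also unlikely to make living cells leaky, and our pH-matched controls would reveal it. Staining in a common neutral buffer removes most of the remaining doubt.

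We also rely on dead cells remaining countable. Red cells become ghosts after complement attack, but Raji cells generally remain as nucleated, brightly stained bodies over 30 minutes. Their forward scatter falls, so we should use a gate that includes them. With that gate, losses should be too small to alter the curve's shape.

So we expect the active-serum curve to read about 62% at pH 7.3, 43% at 6.5, 19% at 6.0 and 5% at 5.5. The heat-inactivated curve should lie flat at about 5%, with the two meeting at pH 5.5. The gap between them, roughly 57, 38, 14 and 0 percentage points, reflects the real loss of complement killing as acidity increases.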